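Dear student,

Seeing a normal virus yield from cells bathed throughout in a drug that blocks acidification, a hurried reader would decide that acidic compartments don't matter. Yet that drug can sharply lower yield when first added during rapid replication. Long exposure possibly allows compensation, or the sudden shift may itself be harmful.

Normal performance on a rotating rod can deceive too. Mutant mice that would fall early as novices can keep up with healthy ones after previous sessions, perhaps by learning around their deficit. Both negative results may reflect the subject's history with the challenge.

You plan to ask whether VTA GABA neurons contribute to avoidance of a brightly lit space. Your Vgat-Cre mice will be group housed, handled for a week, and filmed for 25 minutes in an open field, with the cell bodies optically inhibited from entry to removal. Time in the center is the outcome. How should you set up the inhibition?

Your neurons will acquire a history as the session runs, and what works on first contact may do little later. Constant light stands where the constant drug stood, and center time is your rod score. If firing returns, unchanged avoidance could persuade you that the cells contribute nothing. I claim no shared mechanism, and the remedies differ: you can't shorten the treatment, and naive mice won't help.

You can, however, choose the pump. Although eArch3.0 is known for large currents, its effect on these neurons can recede within a minute, whereas that of eNpHR3.0 can endure for 30. We don't know why, and other laboratories have had mixed results.

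Inject about 0.5 µL of Cre-dependent AAV5-eNpHR3.0 on each side, allow at least four weeks, and use continuous 532 or 561 nm light at about 10 mW. Short pulses prove only responsiveness, so record pilot mice for all 25 minutes against comparable unlit behavior. Use bins of seconds for the opening minute and of minutes afterward, and begin the main cohort once you see suppression about as deep at the end as at the start.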